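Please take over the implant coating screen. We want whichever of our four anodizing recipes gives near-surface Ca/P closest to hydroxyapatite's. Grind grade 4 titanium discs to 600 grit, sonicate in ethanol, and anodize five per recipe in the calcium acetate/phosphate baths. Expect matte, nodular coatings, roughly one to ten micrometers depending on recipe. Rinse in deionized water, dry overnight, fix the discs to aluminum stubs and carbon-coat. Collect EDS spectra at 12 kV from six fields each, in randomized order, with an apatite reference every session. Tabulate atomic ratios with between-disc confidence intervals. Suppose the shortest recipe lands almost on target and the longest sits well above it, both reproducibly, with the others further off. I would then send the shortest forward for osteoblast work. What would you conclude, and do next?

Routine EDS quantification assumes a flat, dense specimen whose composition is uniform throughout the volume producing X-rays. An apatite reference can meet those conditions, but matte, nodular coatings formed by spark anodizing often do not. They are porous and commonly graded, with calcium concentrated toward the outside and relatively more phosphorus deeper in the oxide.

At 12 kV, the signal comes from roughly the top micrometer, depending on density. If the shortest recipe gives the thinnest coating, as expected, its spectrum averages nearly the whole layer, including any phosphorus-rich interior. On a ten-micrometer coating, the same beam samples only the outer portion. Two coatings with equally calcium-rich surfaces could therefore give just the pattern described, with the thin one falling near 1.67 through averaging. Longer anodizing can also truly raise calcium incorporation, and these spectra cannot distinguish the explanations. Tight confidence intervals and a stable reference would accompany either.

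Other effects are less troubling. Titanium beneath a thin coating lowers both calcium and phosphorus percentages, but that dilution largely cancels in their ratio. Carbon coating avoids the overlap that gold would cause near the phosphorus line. Roughness is the exception. Would its effect average away over six fields? Phosphorus X-rays are softer than calcium X-rays, so extra travel through nodules removes more of them. Every field on a coating has similar relief, so the ratio can stay too high by an amount that differs between recipes.

Left unchanged, the screen could produce a very convincing table. A thin, calcium-deficient coating with no hydroxyapatite could read near 1.67 on all five discs, while a thick coating that really is mostly hydroxyapatite reads well above it. The natural interpretation would be that long anodizing overshoots in calcium. The best recipe would be dropped, and any poor osteoblast response would be blamed on an apatite surface that was never there. That reversal is not certain, but the face-on spectra cannot exclude it.

No recipe should go forward yet. Collect thin-film X-ray diffraction patterns from all four, then section the discs, mount them in conductive resin and polish them, which gives flat geometry and a choice of depth. Run at least three line scans per recipe at 12 kV, from metal to surface. Calculate Ca/P over the outermost 2 µm, narrowing to about 0.5 µm for one-micrometer coatings and excluding resin and voids. Advance the recipe whose sectioned ratio is nearest 1.67 and whose diffraction pattern supports apatite.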